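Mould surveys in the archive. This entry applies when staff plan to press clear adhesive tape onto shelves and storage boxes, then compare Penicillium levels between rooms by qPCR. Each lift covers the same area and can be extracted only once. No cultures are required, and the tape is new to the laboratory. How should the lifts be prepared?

The customary preparation is to soak the tape in ethanol or acetone and extract the dried residue, but with adhesive PCR film this can erase the fungal signal, for reasons unknown. Beating the film directly can roughly match film-free recovery. Both findings rest on limited data from Aspergillus and Talaromyces, so treat soaking as a risk and validate beating on this tape.

1. Dry about 10,000 spores onto each 3 × 1 cm test piece, so that the input is known.
2. Fold each piece loosely, bead-beat it in lysis solution and complete the extraction. This keeps the whole deposit present for lysis.
3. Run three pieces, three equal film-free doses and a blank tape, to measure recovery and background. Appearance is no guide, because intact adhesive may still yield poorly.
4. Add known DNA to an aliquot of every extract to reveal inhibition. If it amplifies late, dilute or clean, then retest.
5. If recovery stays low without inhibition, change the tape or lysis conditions, since beating does not suit every adhesive.
6. Begin surveying only when recovery is within about twofold of the film-free controls, confirmed at realistic shelf loads.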